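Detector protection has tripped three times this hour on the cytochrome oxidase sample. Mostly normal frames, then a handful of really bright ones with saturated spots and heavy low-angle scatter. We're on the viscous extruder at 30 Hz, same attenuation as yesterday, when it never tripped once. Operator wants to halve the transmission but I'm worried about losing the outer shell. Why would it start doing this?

Most likely today's load contains a few oversized crystals or clumps, which would explain rare bright frames at unchanged attenuation.

Try indexing those frames. If they give the oxidase cell, remix gently and pass the sample through a mesh just above your normal crystal size, or filter the slurry before embedding. A few intense, widely spaced spots suggest salt, so clean the tip and check for drying. Low-angle rings suggest crystallised lipid, if that's your carrier, so warm or rehydrate it. Streaks suggest nozzle clipping, so move the beam downstream.

Have the operator confirm that pulse energy hasn't risen, and accept half transmission while you prepare a fresh load, since saturation can damage the detector. More patterns will partly recover the outer shell, and you can step back up once the bright frames disappear.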